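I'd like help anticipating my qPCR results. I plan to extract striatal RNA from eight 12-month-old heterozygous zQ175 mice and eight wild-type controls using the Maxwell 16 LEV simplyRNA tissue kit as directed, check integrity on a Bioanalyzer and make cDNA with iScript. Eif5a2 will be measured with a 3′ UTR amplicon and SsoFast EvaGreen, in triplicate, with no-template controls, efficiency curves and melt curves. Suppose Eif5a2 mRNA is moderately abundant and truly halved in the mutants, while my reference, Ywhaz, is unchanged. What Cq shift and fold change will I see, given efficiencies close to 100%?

At close to 100% efficiency, product doubles each cycle, so half as much starting template takes one extra cycle to reach threshold. With Ywhaz unchanged, normalisation removes differences in input and leaves that one-cycle shift intact.

A 3′ UTR amplicon usually lies within one exon, so genomic DNA would give the same product, and neither melt curves nor no-template controls would distinguish it. An equal DNA background in both genotypes would pull the ratio towards one. However, the simplyRNA protocol includes DNase I treatment, and you are following it as directed. A moderately abundant transcript should greatly outnumber the surviving genomic copies. Even if DNA supplied 1% of the wild-type signal, the ratio would only move from 0.50 to about 0.505. It would need to supply roughly a fifth of that signal to move the ratio to 0.60, which is not a realistic expectation for this target in DNase-treated RNA.

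For the analysis, average the technical triplicates, calculate Eif5a2 Cq minus Ywhaz Cq for each mouse, and compare those ΔCq values between genotypes, with eight animals per group. Small departures from perfect efficiency matter little: at 95%, a halving gives a shift of about 1.04 cycles. Animal variation will matter more. If the standard deviation of ΔCq were roughly 0.3 cycles, the standard error of the group difference would be about 0.15 cycles, so the effect should be clearly detectable, with an observed ratio typically between about 0.4 and 0.6.

Expect Eif5a2 to come up about one cycle later in the zQ175 mice at equal input, with Ywhaz unshifted. That gives a ΔΔCq of about +1 and a fold change of about 0.5 relative to wild type.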